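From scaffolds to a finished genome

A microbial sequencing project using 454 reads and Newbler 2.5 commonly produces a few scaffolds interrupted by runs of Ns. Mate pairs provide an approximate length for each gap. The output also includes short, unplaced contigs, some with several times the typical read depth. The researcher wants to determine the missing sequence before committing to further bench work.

Deep contigs often represent several repeat copies collapsed together, and they may terminate in sequence unique to one locus. Elsewhere, they overlap their true neighbours imperfectly. Requiring end-to-end agreement therefore discards valid bridges, while concatenation duplicates overlaps and misplaces the terminal sequence. Instead, align gap flanks locally to the contigs and accept correctly oriented extensions, starting at above 95% identity within the alignment. Trim any conflicting repeat tip, retain the unique flank, and merge each overlap once. Because no tip-length limit is established, inspect every junction.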